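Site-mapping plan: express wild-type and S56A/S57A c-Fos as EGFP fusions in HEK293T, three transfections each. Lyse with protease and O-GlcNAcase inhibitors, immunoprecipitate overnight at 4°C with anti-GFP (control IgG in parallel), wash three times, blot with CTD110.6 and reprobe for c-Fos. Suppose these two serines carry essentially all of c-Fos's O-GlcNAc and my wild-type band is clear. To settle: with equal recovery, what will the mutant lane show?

Let's start with what reaches the membrane. We pull down the fusion through EGFP, so changing two serines in c-Fos shouldn't affect capture. We then denature everything and look at roughly 80–90 kDa, where the fusion should run. With those serines carrying essentially all of c-Fos's sugar, any substantial mutant signal would have to come from something else at that position.

Could that be the tag? Both constructs carry EGFP, so any O-GlcNAc on it, or direct binding by CTD110.6, would survive the mutation, and our control IgG wouldn't reveal it. But to hide the loss, the tag would need to give a signal comparable to that of c-Fos itself. O-GlcNAc transferase favours flexible, disordered stretches, which c-Fos has in abundance, whereas EGFP is a compact barrel routinely used as a tag in these experiments. We'd expect faint background at most.

What about passengers? Three washes may leave partners such as c-Jun attached, and some of those are O-GlcNAcylated. However, the gel separates them from the fusion: c-Jun runs near 40 kDa, and the antibody heavy chain near 50 kDa. A contaminant would have to be abundant, glycosylated and almost the same size as the fusion to fill in our missing band. That is unlikely, and the c-Fos reprobe tells us exactly where to look.

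So we expect the mutant lane to show little or no CTD110.6 signal at the fusion's position, against a clear wild-type band, while the c-Fos reprobe shows comparable bands in both. The control IgG lane should be blank at that position. Bands elsewhere, or a faint trace on a long exposure, wouldn't change our reading that S56 and S57, one or both, are needed for essentially all the detectable modification.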